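Potassium spills from E. coli within minutes when the antibacterial protein colicin N finds the right surface sugars. Deleting an enzyme that attaches a required sugar stops the spill. Deleting one that supplies the sugar barely slows it, possibly because a remnant of receptor is enough.

Cell biologists meet something similar with LDN-193189. This inhibitor silences SMAD1/5 signalling triggered by the growth factor BMP, yet only weakens it when the trigger is TGF-β. Anyone assuming a complete block could underrate the pathway. In both cases, something turned down is easily taken for something removed.

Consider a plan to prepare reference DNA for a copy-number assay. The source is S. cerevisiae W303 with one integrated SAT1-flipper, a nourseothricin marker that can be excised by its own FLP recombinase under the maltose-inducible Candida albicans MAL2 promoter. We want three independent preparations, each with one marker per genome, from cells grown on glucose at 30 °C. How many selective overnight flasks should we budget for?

Any such estimate assumes that an enzyme whose gene is still present will do nothing. Glucose stands where the supply mutation and the inhibitor stood, and like them it leaves a remainder, because this promoter leaks in baker's yeast. Stray recombinase probably keeps cutting out the marker, leaving cells that the drug can stop. A budget based on normal yields will therefore run short, while omitting the drug risks a standard with less than one marker per genome.

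The remedy here requires no tighter block. It rests on the practical fact that the strain grows on selective agar despite doing poorly in selective broth. Budget for YPD plates with 10 or 75 µg/mL nourseothricin, at a dose that stops the parent. Spread three separate colonies as 2 × 2 cm patches, grow for one to two days, and scrape into water, adding patches if you need more DNA; patches may still contain cells that have lost the marker, so measure the excision product by quantitative PCR and accept a preparation as a one-copy standard only if that fraction is negligible.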